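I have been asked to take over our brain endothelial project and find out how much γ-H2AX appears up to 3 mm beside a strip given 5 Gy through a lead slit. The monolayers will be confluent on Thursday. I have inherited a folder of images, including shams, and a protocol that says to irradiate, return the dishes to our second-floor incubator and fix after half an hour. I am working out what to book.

These distant foci seem to arise because each cell renews the signal for its neighbours, using messengers that pool just above the monolayer. Climbing the stairs would probably stir that pool away, so my inherited images likely understate the response. Shams would miss this, as they lack the signal. I will book the irradiator for the full half hour and keep the dishes warm and untouched until fixed. Since the evidence is slight, I will also carry a parallel set and calculate stationary minus carried damage at 1.5–3 mm, after subtracting each set's shams.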